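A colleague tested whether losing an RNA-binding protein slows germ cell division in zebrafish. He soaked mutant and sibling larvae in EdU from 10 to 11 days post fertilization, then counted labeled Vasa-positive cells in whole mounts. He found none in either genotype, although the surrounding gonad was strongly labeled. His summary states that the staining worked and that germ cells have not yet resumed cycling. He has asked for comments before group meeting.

Repeat the comparison using tyramide-amplified phospho-histone H3 staining with Vasa in stage-matched larvae. Score signal filling the nucleus as positive, and report positive germ cells as a percentage of all germ cells per gonad. Scored this way, the marker is abundant, reaching about half of wild-type germ cells around day 10. Withdraw the quiescence claim meanwhile, because EdU baths can miss proliferating germ cells despite strongly labeled neighbors. Not every lab sees this, so count sibling germ cells on alternate days. An increase would show that the zeros are false.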